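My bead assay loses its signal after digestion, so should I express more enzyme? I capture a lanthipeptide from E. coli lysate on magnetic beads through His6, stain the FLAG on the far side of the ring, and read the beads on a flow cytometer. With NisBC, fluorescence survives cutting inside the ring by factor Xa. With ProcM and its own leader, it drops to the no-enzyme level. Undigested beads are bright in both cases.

The usual first move is to raise ProcM expression or redesign the ring, but both leave a likely cause in place. Your staining tag is also part of the enzyme's substrate. FLAG is acidic and densely charged, and ProcM can fail on a FLAG-bearing core that NisBC handles well. Reading it on beads does not change what happened inside the cell.

Replace FLAG with the more neutral HA, keep everything else fixed, and run both constructs together with the appropriate antibodies. For each, divide digested fluorescence by mock-digested fluorescence and multiply by 100. Compare that with controls lacking ProcM or carrying alanine at either ring position. If only the HA version rises above background, the tag was the obstacle. A serine-to-threonine variant that keeps some resistance supports closure by the enzyme.

Rescue is not guaranteed, since the evidence covers one design and does not prove that charge is responsible. If HA also fails, give ProcM a natural substrate, look for 18 Da lost per dehydration, and verify rings by fragmentation.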